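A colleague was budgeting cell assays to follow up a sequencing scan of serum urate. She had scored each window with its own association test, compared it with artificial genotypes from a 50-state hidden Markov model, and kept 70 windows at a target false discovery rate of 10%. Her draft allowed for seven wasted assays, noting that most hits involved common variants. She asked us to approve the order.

The allowance of seven is not yet justified. Her artificial genotypes are hidden Markov model knockoffs, which can exceed the target when paired with marginal p-values, even for common variants. Null windows probably borrow more signal from causal neighbors than their knockoffs do, so errors go undercounted.

Before ordering, she should rerun with sequential regression knockoffs. After clustering tightly linked variants, she should regress each dosage in turn on nearby correlated variants outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values. Five sets should be generated jointly and scored exactly like the real data.

She must then test generator and score together. That means simulating hundreds of realistic traits on her genotypes, running the full pipeline, and averaging the fraction of selected windows without a causal variant, with empty selections counted as zero.

If that average stays within 10%, she can budget for roughly a tenth of the new list being false. No general multiplier can repair the old estimate.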